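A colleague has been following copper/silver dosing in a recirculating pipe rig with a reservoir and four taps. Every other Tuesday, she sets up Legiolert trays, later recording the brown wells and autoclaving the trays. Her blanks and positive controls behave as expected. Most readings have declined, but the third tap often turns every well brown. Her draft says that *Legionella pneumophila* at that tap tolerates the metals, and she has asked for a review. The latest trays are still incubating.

Keep the latest trays, and confirm randomly chosen positive wells from every one before drawing any conclusion about the metals. Other bacteria can turn wells brown, and one living in the third tap could fill its trays repeatedly, just as surviving *L. pneumophila* would. Your controls cannot separate those explanations. Neither can confirming the reservoir alone, since true positives there can coexist with mostly false ones at a tap.

1. Decide how many wells to test per tray. If all n confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n). Five wells support 55%, and ten support 74%.
2. Number the positive wells and draw at random, including large and small ones. Sample them under BSL-2 containment for *L. pneumophila*-specific PCR.
3. Where all confirm, give the most probable number (MPN) and the number tested. Elsewhere, test the remaining positives and recalculate from confirmed large and small wells, or call the tray unquantifiable. Do not multiply by the fraction confirmed, because MPN is nonlinear and a full tray gives only a lower bound.
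4. Streak PCR-negative wells onto buffered charcoal yeast extract (BCYE) agar and retest the colonies. Identify any recurring interferent by 16S rRNA gene sequencing.
5. Next round, draw about one liter per location and concentrate the surplus for BCYE plates and qPCR.
6. Compare the methods at each location. Suspect interference where trays saturate but plates are negative and qPCR detections are sporadic. A positive qPCR with negative culture may instead reflect dead or nonculturable cells.

In the draft, mark all readings from autoclaved trays as presumptive, including the declining ones, and base the treatment assessment on confirmed resampling. Even if the third tap's wells prove false, that would not show that the tap is free of *L. pneumophila* or that dosing works.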